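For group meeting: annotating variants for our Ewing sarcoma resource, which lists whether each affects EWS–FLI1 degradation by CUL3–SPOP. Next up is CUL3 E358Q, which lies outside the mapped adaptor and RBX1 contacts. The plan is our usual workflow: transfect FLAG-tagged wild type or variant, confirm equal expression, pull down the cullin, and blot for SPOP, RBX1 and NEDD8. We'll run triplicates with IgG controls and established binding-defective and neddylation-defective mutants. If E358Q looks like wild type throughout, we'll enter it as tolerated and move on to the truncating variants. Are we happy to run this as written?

The resource reports effects on EWS-FLI1 degradation, so the issue is whether a normal pulldown would support that entry. E358Q is a mild substitution outside the mapped contacts, and gross misfolding seems unlikely. The expression check and partner blots should catch it anyway. Nonspecific recovery is covered by IgG. SPOP oligomers could bridge the tagged protein to endogenous CUL3, bringing along RBX1 and NEDD8, but the defective controls should help reveal substantial borrowed signal.

What reaches the beads, however, is the stably assembled complex. In cells, CUL3 must also cycle through deneddylation by the COP9 signalosome and adaptor exchange by CAND1, and hold the substrate in a productive position relative to the ubiquitin-loaded E2. Residue 358 lies in the cullin repeat stalk between the adaptor and catalytic ends. A change there could affect scaffold flexibility or CAND1, which binds along much of the cullin, while leaving both ends able to recruit their partners. A strong cycling defect might alter the NEDD8 band, but overexpression could blur that, and a positioning defect need not alter it at all.

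The variant's location therefore makes normal SPOP and RBX1 binding the expected result whether or not the ligase works. This distinction matters for CUL3, whose disease-causing exon 9 deletion still binds adaptors and RBX1 and is neddylated, yet fails to support normal WNK kinase degradation. E358Q is a much smaller change and may well be harmless, but none of the proposed blots measures what happens to the substrate.

The workflow should not yield a tolerated entry as written. Run the pulldowns, and add an EWS-FLI1 turnover measurement in cells depleted of endogenous CUL3 and rescued at near-native levels with wild type, E358Q or the neddylation-defective control. Enter tolerated if E358Q restores turnover as wild type does. Until then, the supported annotation is normal assembly, with degradation untested.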